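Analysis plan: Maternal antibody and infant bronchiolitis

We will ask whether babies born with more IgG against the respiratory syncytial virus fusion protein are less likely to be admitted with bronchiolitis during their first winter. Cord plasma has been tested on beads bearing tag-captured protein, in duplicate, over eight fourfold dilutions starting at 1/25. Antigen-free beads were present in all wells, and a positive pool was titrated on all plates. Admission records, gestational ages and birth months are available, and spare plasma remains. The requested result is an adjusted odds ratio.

Use the area under each titration curve (AUC) as the antibody variable, unless the curves prove to share a plateau. Plasma samples can level off at heights that are orders of magnitude apart, and that height can carry information about antibody level. An individually fitted EC50 discards it. Babies with very different levels could then receive the same score, obscuring or distorting the association with admission.

Steps 1 to 5 will be completed before outcomes are linked.

1. We will overlay all curves without normalizing them to their maxima. A flat segment will not be taken as proof of a common ceiling, and widely differing plateaus will not be forced to one fitted value. EC50 will be acceptable if the curves share a height and differ mainly by horizontal position. Strong samples that pile up at a bead or detector limit will be diluted further.

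2. We will subtract the antigen-free signal in each well and average the duplicates. With net signals y1 to y8, the trapezoidal area is AUC = log10(4) × (y1/2 + y2 + … + y7 + y8/2). All infants will be scored over an identical dilution range.

3. Our secondary variable will be log(antigen-bead signal / antigen-free signal) at 1/100, provided that this dilution gives near-maximal signals and close duplicates. More concentrated plasma risks extra noise and prozone suppression.

4. We will use the pool curves to identify plate drift and repeat affected plates.

5. Support for these readouts comes from one assay format, and the reason plateaus differ is unknown. We will therefore test a weak-to-strong subset by an independent quantitative assay, calculate Spearman correlations for AUC, the secondary variable and EC50, and examine the plots for flattening at the high end.

6. We will fit a logistic regression of admission on AUC quartile, adjusting for gestational age and birth season, and repeat it with the secondary variable. Odds ratios will compare quartiles, since doubling the signal need not mean doubling the concentration.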